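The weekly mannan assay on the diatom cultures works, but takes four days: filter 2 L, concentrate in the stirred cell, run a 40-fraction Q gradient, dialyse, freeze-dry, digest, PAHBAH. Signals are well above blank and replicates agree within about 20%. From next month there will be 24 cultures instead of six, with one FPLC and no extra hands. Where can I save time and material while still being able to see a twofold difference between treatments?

I'd replace the gradient with a single step elution on small gravity Q columns run in parallel. The enzymes supply the specificity, so you probably don't need 40 fractions. With 20% scatter, three independent cultures per treatment will usually reveal a twofold difference, and four give you a margin.

Start with 200 to 250 mL of filtrate, provided your signal would still be about five times the blank's standard deviation or more, and keep the final volume small to compensate. Skip the stirred cell if your old traces show mannan eluting well above seawater salinity. Otherwise dilute the filtrate about fourfold before loading. Use roughly 1 to 2 mL of resin per culture, wash with salt just below where mannan starts eluting, and elute in three to five column volumes just above where it finishes. Try 1.35 M and 2.5 M NaCl if those fit your traces.

Desalt and concentrate in 3 to 10 kDa centrifugal filters, exchanging into digest buffer and finishing at about 250 µL. That replaces both dialysis and freeze-drying. Digest 50 µL portions overnight in a sealed PCR plate, each with a boiled-enzyme partner, then run PAHBAH with a mannan standard curve. All 24 should take about two days.

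Keep the columns, though, even if putting filtrate straight into the centrifugal filters looks quicker. The filters also retain other exudate polymers, which may inhibit the enzymes enough to erase the whole signal while replicates still agree. Check any negative by spiking mannan into the desalted eluate and into buffer. A smaller gain in the eluate means it needs more purification.

Use this month's six cultures to compare the short method with the full one, including a low producer, a mannan spike and a twofold dilution. Switch if it preserves the ranking, resolves that dilution and keeps scatter near 20%. Losing some mannan is acceptable if recovery is similar across treatments. Freeze spare filtrate so that surprises can go on the FPLC later, and include an aliquot of one pooled reference sample every week to catch drift.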